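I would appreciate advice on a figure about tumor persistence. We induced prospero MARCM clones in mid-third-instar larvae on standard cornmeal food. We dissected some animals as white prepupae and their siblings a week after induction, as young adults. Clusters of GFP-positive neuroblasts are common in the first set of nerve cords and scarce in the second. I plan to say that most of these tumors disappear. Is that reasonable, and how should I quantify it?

Your reading is reasonable. A fall in GFP can mimic regression when animals are held as larvae for a week or so, for example on sterol-free food. Late-induced prospero neuroblasts then linger in a quiescent-like state, and many lose their label. Your flies went through metamorphosis, during which most late-induced tumors really do disappear by differentiation. You can use your existing images in the usual way.

1. Code the stacks and apply one definition of a tumor throughout, namely a GFP-positive clone containing supernumerary neuroblasts.
2. Record tumors per nerve cord and neuroblasts per tumor. Keep cords with no tumors in the dataset.
3. Score any labelled clones consisting only of neurons separately.
4. Plot one point per animal, and give the proportion of animals with tumors at each stage, with confidence intervals.

Estimate persistence by dividing mean tumors per adult cord by mean tumors per prepupal cord. In the legend, describe the loss as consistent with differentiation during metamorphosis, since you compared siblings and did not follow individual cells.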